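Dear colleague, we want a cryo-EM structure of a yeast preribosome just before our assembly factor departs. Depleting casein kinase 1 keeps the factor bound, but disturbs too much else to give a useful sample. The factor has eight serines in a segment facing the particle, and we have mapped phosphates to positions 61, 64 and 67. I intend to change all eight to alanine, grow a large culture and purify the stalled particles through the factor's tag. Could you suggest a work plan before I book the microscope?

Choose your strain from a small panel before scaling up, because the eight-alanine protein may trap nothing. Those serines could contribute to binding, and replacing them all might let the factor depart without phosphorylation. A smaller change has a chance of removing the trigger while preserving the contact you want to image.

1. Make the 61/64/67 alanine mutant your leading candidate. These sites are mapped, and their spacing suits casein kinase 1.
2. In the same round, make the 61/64 and 64/67 pairs, the triple plus its nearest serine, the other five alone, and all eight. The five-site mutant probes their role in binding, and the eight-site mutant covers redundancy. Add a version with glutamates at the three mapped sites.
3. Check expression, then compare growth and sucrose gradient profiles with wild type and, if viable, the deletion. Test every construct whatever the eight-site mutant does.
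4. Select the strongest retention, regardless of the number of substitutions. Confirm that later rRNA processing stalls. Inhibition of wild-type cells on overexpression would add support, as would relief by glutamates, although these do not always imitate phosphate.
5. Assay partial and complete mutants with purified kinase. If the complete mutant is less phosphorylated but healthier, see whether it washes off at lower salt or still leaves after kinase depletion. This kind of masking has little precedent and its mechanism is inferred, so verify it for your factor.
6. If retention is modest, combine the partial mutants with a mild allele of a neighbouring subunit that helps displace the factor.
7. Purify from the best strain, using inducible expression if it grows poorly.

Book the microscope once a pilot preparation shows that the factor and the expected precursor RNA are enriched together.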